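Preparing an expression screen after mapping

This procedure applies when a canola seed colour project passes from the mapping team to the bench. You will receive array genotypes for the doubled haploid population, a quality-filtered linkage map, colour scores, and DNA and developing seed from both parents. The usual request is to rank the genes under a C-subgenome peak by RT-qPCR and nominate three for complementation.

Array calls come from probes binding whatever sequence matches well enough, and canola offers similar A and C targets. Where a duplicate of A has replaced a C segment, a probe may report A as the other allele, giving distinct parents and 1:1 segregation. Truly C-specific probes fail and get filtered out. Establish which copies exist before measuring their expression, taking most care over the first two steps.

1. Sort all markers, including rejects, by physical position. Adjacent failures in one parent and a consistent half of the progeny suggest absence, even with a few good calls among them. Score the block as present or absent and compare seed colour between the groups.

2. Amplify both parents with primers common to A and C, spanning diagnostic bases, and Sanger sequence the products. Double peaks indicate both copies, and A alone suggests C loss. Both parents should yield product, so PCR failure cannot masquerade as absence.

3. Align roughly tenfold long-read coverage from the suspect parent to a contiguous assembly, preferably the other parent's. Exclude secondary alignments, which blur the copies. Divide regional depth by the chromosome mean. C and A values near zero and two indicate replacement, while zero and one indicate simple deletion.

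4. Break border reads that change subgenome into 15-mers, remove those common to both, and place each switch with the remainder. Verify both junctions by PCR and sequencing. Genotype with one, after validation on known heterozygotes, because it detects the rearrangement directly.

5. Catalogue lost, doubled and interrupted genes, searching the sequence for homoeologues that annotation missed. Compare sequence and expression copy by copy, because total transcript can rise despite a loss. Many genes change together, so nominees still need functional tests.

With normal neighbouring calls and depth, compare alleles as usual. The probe explanation is inferred from limited evidence, so let these checks decide each locus.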